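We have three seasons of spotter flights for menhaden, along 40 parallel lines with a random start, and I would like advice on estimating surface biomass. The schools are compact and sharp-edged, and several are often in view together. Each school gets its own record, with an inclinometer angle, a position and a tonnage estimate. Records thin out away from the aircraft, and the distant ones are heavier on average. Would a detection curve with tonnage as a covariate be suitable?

Yes, fit the detection function with school tonnage as a covariate. Fewer and larger sightings at long range can mislead when spotters decide which schools belong together, since they may divide nearby patches and merge distant ones without missing any fish. Your records are single, sharply bounded schools, so the unit is the same at every distance. The natural reading is that small schools are harder to see far away, and that calls for the usual correction.

1. Convert angles and altitude to perpendicular distances. Examine the histogram for rounding and for a blind zone below the aircraft, and left-truncate if there is one.

2. Trim the sparse outer tail, commonly about the farthest 5% of records. Call the cutoff w.

3. Fit half-normal and hazard-rate models with log tonnage as a covariate. Try season as well, and spotter and sea state if you logged them.

4. Compare the models by AIC, then check the chosen one with a quantile plot and a goodness-of-fit test. Pay most attention to the fit near the line.

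5. Obtain each school's average probability p of being detected within w, given its covariates. Estimate density as D = Σ(B/p)/(2wL), where B is school tonnage and L is the length searched. If you excluded a blind zone, replace w with the width actually viewed on each side. Look for very small values of p, which let a few schools dominate the answer.

6. Calculate density for each season and multiply by the survey area. For confidence intervals, resample whole lines and refit the curve each time.

7. Repeat with a somewhat shorter cutoff to confirm that the estimate is stable.

This analysis assumes that surface schools at the closest visible distance are always seen, and it does not cover schools swimming too deep. Unless you have separate information on both, describe the result as an index of biomass.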